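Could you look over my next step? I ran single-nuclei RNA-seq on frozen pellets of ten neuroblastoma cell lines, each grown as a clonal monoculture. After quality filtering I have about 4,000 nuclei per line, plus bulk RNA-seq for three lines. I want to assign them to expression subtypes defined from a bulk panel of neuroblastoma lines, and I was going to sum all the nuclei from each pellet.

Go ahead and sum them all. Pooling causes trouble when a specimen contains stromal, immune or adjacent normal cells, whose nuclei can steer the profile toward the wrong bulk subtype. In that setting you would keep just the neoplastic nuclei. Your pellets are clonal monocultures, so there are no normal cells to remove.

Total the raw counts per line, normalize to the panel, correct for platform, and assign subtypes from neighboring reference samples. Mapping nuclei onto bulk data has had mixed success, so confirm that your three paired lines land near their own bulk profiles.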